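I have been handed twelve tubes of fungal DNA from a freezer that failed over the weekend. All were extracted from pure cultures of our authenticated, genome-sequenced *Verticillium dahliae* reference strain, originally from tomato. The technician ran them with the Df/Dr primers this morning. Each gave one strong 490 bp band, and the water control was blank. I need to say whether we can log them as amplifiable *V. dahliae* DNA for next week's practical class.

A band like this appears whenever the primers find a template they can amplify, and for Df/Dr that can include the lookalike *Gibellulopsis nigrescens*, as well as *V. isaacii* and *V. longisporum* A1/D1. With unknown isolates from wilted plants, I would therefore sequence ITS and place it among trusted references before naming anything. These tubes, however, come from an authenticated, sequenced strain, so the name does not rest on the band. I only need to know that the DNA still amplifies, and it does. I will log all twelve as usable.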